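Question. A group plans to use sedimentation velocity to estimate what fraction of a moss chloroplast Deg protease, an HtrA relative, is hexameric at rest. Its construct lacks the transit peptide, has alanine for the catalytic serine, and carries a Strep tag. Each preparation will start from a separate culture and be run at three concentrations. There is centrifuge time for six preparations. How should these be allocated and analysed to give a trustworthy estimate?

Model answer. Pseudoreplication is the standard objection to such designs, but separate cultures make these preparations independent.

What they all share is an intentional departure from the natural protein. Replication measures the things that vary between samples. Any consequence of a change built into every sample passes straight into the mean, and further repeats merely tighten the interval around it.

The shared change of most concern is the missing serine. In one bacterial HtrA, that substitution shifts the purified ectodomain from monomer to mostly hexamer, for reasons not yet understood. Whether a moss enzyme responds similarly is an open question, and many family members form oligomers naturally. Still, six mutant preparations might overstate the resting hexamer fraction with impressive precision. Devoting some to refolded, ligand-free mutant would not resolve this, because those would contain the substitution too.

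The resting fraction should be estimated from the wild type. The group should make it with the same boundaries and tag, and divide the time into three wild-type and three mutant preparations. Each pair should be purified natively, with all peaks retained, and run at matched concentrations, pH and time since purification, because slowly exchanging species can reflect a sample's history. A portion of each wild-type batch should be tested on β-casein, and gels before and after centrifugation should show whether it remains full length.

In the analysis, the preparation is the replicate, and the two proteins are kept separate. The wild-type mean and spread at each concentration answer the question, while any excess hexamer in the variant is labelled mutant-associated. If the active enzyme cannot be kept intact, the mutant's figure may be reported only as provisional.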